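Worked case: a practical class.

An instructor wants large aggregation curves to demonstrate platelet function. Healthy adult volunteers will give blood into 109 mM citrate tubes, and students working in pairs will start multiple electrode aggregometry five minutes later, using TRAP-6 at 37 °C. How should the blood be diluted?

The tempting choice, calcium to offset citrate, earned its reputation under other conditions. Rankings can shift with conditions because each candidate has its own optimum. Two DNA constructs that yield equal protein when injected into a fish egg's cytoplasm differ widely when injected into its yolk.

Here the condition is time since collection, and borrowing the rested-blood favourite would probably shrink the curves.

Saline with 3 mM CaCl₂ helps after 30 minutes, but at five its TRAP response is about 30% depressed, for reasons unknown. Plain saline already gives its full response, and appears to give more. Mix 300 µL of blood with 300 µL of warm, calcium-free 154 mM NaCl. Incubate for three minutes, add 20 µL of 1 mM TRAP-6, and record for six minutes.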